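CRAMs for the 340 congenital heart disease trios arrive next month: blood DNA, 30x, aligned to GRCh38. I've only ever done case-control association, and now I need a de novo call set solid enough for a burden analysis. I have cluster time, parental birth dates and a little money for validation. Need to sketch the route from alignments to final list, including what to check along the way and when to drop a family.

I'd joint-call the trios, filter strictly, and confirm candidates with a second caller. Expect about 60 to 70 de novo SNVs and 5 to 8 indels per child, with roughly one coding event. Pilot on 20 trios first.

- Obtain the exact reference FASTA used for the CRAMs. Check coverage with mosdepth, contamination with VerifyBamID2, and sex and relatedness across all samples with somalier.
- Run DeepVariant with GLnexus, or GATK HaplotypeCaller with joint genotyping, then normalise with bcftools.
- Use slivar or Hail to select heterozygous children with reference parents. Start with GQ of at least 20 and depth of at least 10 in all three, child allele balance of 0.3 to 0.7, and no parental alternate reads. Treat male X separately, and keep near misses for mosaicism review.
- Require gnomAD frequency below 0.1%, remove alleles seen in unrelated parents, and mask segmental duplications and low-complexity sequence. Recheck candidates with DeepTrio, merge adjacent calls, and annotate with VEP.
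- Plot counts against parental age at birth, expecting about 1.5 extra mutations per paternal year, and look for batch effects. Ti/Tv should be near 2, with about 80% of phased calls paternal.
- Inspect every coding call in IGV. Validate about 50 random calls, including indels, plus your key hits, by Sanger or amplicon sequencing in all three family members. Aim for 95% confirmation of SNVs.

Drop a family for unresolvable parentage or identity problems, or if contamination above about 2 to 3% or coverage below 20x can't be fixed. Investigate count outliers before excluding them, since swaps can be relabelled. If an outlier's calls pile up in one region, check the parents for loss of heterozygosity there, because a blood clone carrying a deletion can make inherited variants look new. If you find it, mask the region and keep the family if the remaining count fits the parents' ages. Freeze these rules before looking at genes.

For burden, compare observed counts with mutation-rate expectations using denovolyzeR, adjusted for callable sequence. Synonymous enrichment should be near 1, which is your best calibration check. With 340 trios, expect power for prespecified sets, such as constrained or chromatin genes, but few individual genes. For noncoding burden, get control trios and process them identically.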